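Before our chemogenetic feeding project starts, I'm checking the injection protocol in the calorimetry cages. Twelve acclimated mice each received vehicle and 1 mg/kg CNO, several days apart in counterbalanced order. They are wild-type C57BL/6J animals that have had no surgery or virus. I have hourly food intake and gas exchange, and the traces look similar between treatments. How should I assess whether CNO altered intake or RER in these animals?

Most people would start with a paired comparison of CNO and vehicle, and that is the right choice here. A dose of 1 mg/kg becomes a concern when it drives hM3Dq-expressing neurons so strongly that mice enter a torpor-like state, which calls for lower doses with temperature and expenditure monitoring. Your animals have no hM3Dq to drive, so you can answer this question with the data you have.

Use the time window planned for the main project. For every mouse, sum intake and average RER (VCO2/VO2) within it, then subtract the vehicle value from the CNO value. Report each mean difference with a 95% confidence interval, which for twelve animals is the mean plus or minus 2.20 standard errors. Plot the individual pairs and look for an effect of injection order.

If the intervals exclude changes large enough to matter to your project, conclude that this dose had no meaningful effect of its own on either measure under these conditions. If they are wide, describe the check as inconclusive. The conclusion applies to receptor-negative mice.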